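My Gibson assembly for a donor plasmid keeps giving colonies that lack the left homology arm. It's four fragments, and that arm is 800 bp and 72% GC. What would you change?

I'd redesign the overlaps on that arm first. GC-rich ends can fold or misanneal at 50°C, so shorter products win. Move the junctions to 30 to 40 bp stretches nearer 50% GC, or use primer tails that put the overlaps entirely in vector and cassette sequence. Check that the arm's two neighbors share no repeats, such as loxP or guide sites, that let them join directly.

Next, make sure the arm itself is clean. Amplify it with Q5 plus GC enhancer and gel purify it, since primer dimers carry both overlaps and can assemble in its place. Use about 0.05 pmol of each fragment, with two to three times that of the arm, in NEBuilder HiFi for 60 minutes. Treat plasmid-templated PCRs with DpnI.

Sequencing two or three bad clones is the quickest diagnosis. A direct join indicates misannealing, a short stub suggests primer dimer, and the starting plasmid means carryover. A partly deleted arm suggests mispriming or instability, and the latter is helped by NEB Stable at 30°C. Screen by digest, because colony PCR can miss an arm this GC-rich.

If it fails again, cut an otherwise correct armless clone at a unique site at that junction and add the arm in a two-piece assembly. Trimming it to 400 or 500 bp is also usually fine for CRISPR knock-ins.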